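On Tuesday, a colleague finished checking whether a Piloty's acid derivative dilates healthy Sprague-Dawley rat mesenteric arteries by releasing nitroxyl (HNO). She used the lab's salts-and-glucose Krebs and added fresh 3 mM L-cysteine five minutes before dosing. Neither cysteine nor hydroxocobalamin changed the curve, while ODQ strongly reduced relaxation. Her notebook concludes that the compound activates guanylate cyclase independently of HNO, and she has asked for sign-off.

I cannot approve the exclusion of HNO, because her buffer had no chelator. Under those conditions, even fresh millimolar cysteine can miss authentic HNO donors such as Angeli's salt in these arteries, whereas EDTA restores its effect. Hydroxocobalamin insensitivity does not show that cysteine worked, and ODQ inhibits responses to both HNO and nitric oxide. The entry should read "inconclusive" and list the buffer components.

She should rerun the derivative alongside Angeli's salt with roughly 26 µM EDTA throughout, each with and without her five-minute, 3 mM cysteine treatment. The EDTA evidence extends only to one donor in this vessel, so the control must confirm that it works. A control from diabetic animals would not serve.

She should report ΔpEC50 (control minus cysteine) and the change in maximum with confidence intervals, taking 10^ΔpEC50 as the fold shift. A rightward shift or a depressed maximum qualifies as inhibition.

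Inhibition of both compounds would support, though not prove, HNO involvement. Inhibition of Angeli's salt alone would argue against extracellular HNO. Two unchanged responses would mean assay failure.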